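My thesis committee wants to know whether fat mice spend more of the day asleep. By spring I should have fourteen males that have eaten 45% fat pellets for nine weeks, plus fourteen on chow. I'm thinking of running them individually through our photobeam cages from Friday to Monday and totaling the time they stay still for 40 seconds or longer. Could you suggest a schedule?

Pauses in photobeam records fail to reveal the extra sleep of diet-induced obese male mice. EEG puts that excess at about one to two hours daily, yet the 40-second criterion, which is sound in healthy lean animals, does not recover it. Neither do criteria of 20, 30 or 50 seconds. Finding no difference over your weekend would leave the committee's question unanswered, so build the schedule around EEG/EMG.

1. Implant both groups early enough for full recovery before week nine, and keep tracking their weights.
2. Allow a week of acclimation to single housing, with identical cages for both diets, and habituate the mice to the recording equipment.
3. Record EEG/EMG over complete days and score sleep and wake. This separates true sleep from resting awake.
4. Keep your Friday-to-Monday beam run, using 10-second bins. Plot it as locomotor activity per two hours, per phase and per day, and expect lower counts from the obese mice at night.

Give the committee the difference between diets in EEG-scored hours of sleep per day, with its confidence interval.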